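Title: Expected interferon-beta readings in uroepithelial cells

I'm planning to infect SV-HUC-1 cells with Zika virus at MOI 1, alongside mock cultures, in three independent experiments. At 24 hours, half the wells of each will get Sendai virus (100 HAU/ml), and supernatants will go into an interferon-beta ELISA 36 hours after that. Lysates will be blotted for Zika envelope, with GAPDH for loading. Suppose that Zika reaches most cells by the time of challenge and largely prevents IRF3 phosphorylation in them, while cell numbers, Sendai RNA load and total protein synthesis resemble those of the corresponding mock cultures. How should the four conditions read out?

Sendai virus RNA is sensed mainly by RIG-I, which signals through MAVS and TBK1 to phosphorylate IRF3. Phosphorylated IRF3 enters the nucleus and drives interferon-beta transcription. The ELISA measures the protein that has accumulated in the medium, so it reflects the summed output of all the cells in a well.

One might wonder whether prior Zika infection simply makes the cells poorer hosts for Sendai, weakening the stimulus. For that to explain a large drop in interferon, the coinfected cultures would need to contain substantially less Sendai RNA, and you have specified that the loads are similar. Comparable cell numbers and protein synthesis likewise exclude cell loss and general translational shutoff. That leaves the IRF3 block to determine the result, and the four conditions should read as follows.

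**Mock without Sendai** should be at baseline, near or below the detection limit.

**Zika without Sendai** should be at baseline or modestly above it. Zika makes RNA that the cells can sense, but the block also limits the response to Zika itself. A little interferon may come from cells that respond before the block is established.

**Mock with Sendai** should give the highest reading by a clear margin.

**Zika with Sendai** should be well below Sendai alone, though probably above Zika alone, because uninfected cells and those with an incomplete block can still respond. The exact reduction depends on how many such cells remain.

The blot should show envelope protein in both Zika conditions and neither mock condition, with similar GAPDH throughout. The key comparison is between the two Sendai-treated groups within each experiment, and under your assumptions the lower reading with Zika reflects suppression of interferon-beta induction.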